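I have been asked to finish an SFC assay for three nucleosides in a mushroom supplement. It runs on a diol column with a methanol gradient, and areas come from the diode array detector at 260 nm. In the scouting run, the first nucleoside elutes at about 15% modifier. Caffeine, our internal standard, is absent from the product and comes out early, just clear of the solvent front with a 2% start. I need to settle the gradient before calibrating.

Is there any harm in starting that low? There could be with electrospray MS, where a mobile phase of mostly CO2 can make the spray pulse and scatter an early standard's area. In that case I would begin a few points below what the first nucleoside needs. But my areas come from UV absorbance, so no spray is involved in the measurement. The low start is doing a useful job by keeping caffeine away from the front. I will keep 2%, run the usual repeatability injections and prepare the calibration curve.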